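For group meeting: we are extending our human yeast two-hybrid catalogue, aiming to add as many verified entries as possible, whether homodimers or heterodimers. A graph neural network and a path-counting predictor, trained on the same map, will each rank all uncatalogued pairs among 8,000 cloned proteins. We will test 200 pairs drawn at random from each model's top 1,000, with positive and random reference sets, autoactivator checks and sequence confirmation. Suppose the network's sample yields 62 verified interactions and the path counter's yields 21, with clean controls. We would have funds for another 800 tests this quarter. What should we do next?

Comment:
Our hit rates would be 31% for the network and 10.5% for the path counter. With 200 pairs each, the uncertainty is roughly six and four percentage points either way, so chance is a poor explanation for the gap. Because we sampled at random, those rates also apply to the untested parts of each list, without the decline we would expect after skimming off the highest ranks.

The two lists may well contain different kinds of pair. A network comparing learned protein representations can score a protein highly against itself, whereas path counting may handle self-pairs poorly or omit them. Since self-interaction is much commoner than interaction between two arbitrary proteins, the network could owe much of its lead to homodimers. That would matter if we were claiming it better understands which different proteins bind each other. But our catalogue counts both kinds equally, and the remaining pairs should have about the same mixture as our sample. Separating them would leave our choice unchanged. The same holds if it favours well-connected proteins, since their uncatalogued interactions are still new entries.

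Might it instead be favouring proteins that give false signals? Autoactivating baits would be the main way to inflate its score, but we check those directly, confirm identities by sequencing, and have clean reference sets. Both samples face the same standard of verification, so we have no grounds to discount one set of hits.

We could also divide the budget, or retrain and explore a fresh ranking. However, exactly 800 pairs remain outside the network's sample, matching our funds, and their yield is already estimated. Every hundred tests moved to the path counter would cost about twenty entries, while a new ranking has no measured yield.

We should test the rest of the network's top 1,000. We expect about 250 additional verified interactions, plausibly 190 to 310, against roughly 85 from the alternative, and we are very confident this is the better purchase.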